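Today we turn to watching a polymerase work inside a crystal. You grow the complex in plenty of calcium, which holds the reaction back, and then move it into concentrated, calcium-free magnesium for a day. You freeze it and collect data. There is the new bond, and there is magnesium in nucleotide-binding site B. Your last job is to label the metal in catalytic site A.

You will want to write magnesium, but that site can still be about three-quarters calcium. Site B can swap its metal separately. The new bond tells you that chemistry happened sometime during the soak, while the metal density tells you what remained at freezing.

So try both ions first. Start calcium at 0.7 and magnesium at 0.3, and refine with their total capped at one. The evidence behind those numbers is narrow, so check your own crystal. Does magnesium alone leave positive difference density? Is there an anomalous peak?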